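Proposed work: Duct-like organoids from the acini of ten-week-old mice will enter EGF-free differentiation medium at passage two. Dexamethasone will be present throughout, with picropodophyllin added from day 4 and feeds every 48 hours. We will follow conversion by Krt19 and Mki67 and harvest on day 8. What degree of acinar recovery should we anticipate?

Colleague's comments: Your monitoring ends upstream of the thing you want. Wherever further steps separate an indicator from a function, the indicator can respond well while the function lags. Immunologists meet this in B cells carrying a truncated IL-13 receptor, which delivers the first signal yet suppresses the subsequent response.

Here the first signal is the retreat of ductal and proliferation markers, and the response is digestive enzyme expression. I would expect the markers to fall, suggesting good conversion, while Amylase and Cpa1 disappoint.

That expectation rests on an unexplained property of these cultures: both drugs are early triggers that become hindrances. After day 4, dexamethasone lowers Amylase and Cpa1, and picropodophyllin lowers at least Amylase. Your exact schedule is untested, but it supplies both during that period.

Please move picropodophyllin to the start, at 0.2 µM with 10 µM dexamethasone, on days 0 and 2. Exchange all the medium for base without either on days 4 and 6. Measure Amylase and Cpa1 on days 0, 4 and 8, expecting a strong late rise, though still only partial recovery.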